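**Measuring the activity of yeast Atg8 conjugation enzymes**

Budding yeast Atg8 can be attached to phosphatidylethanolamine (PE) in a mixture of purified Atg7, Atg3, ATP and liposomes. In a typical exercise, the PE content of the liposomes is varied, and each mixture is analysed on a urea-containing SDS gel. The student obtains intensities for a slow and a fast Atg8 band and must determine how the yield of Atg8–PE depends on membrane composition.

Mobility alone does not establish that a protein carries lipid. Atg7 activates its substrate by AMPylation, and for mammalian LC3B this soluble intermediate can migrate with the lipidated form. Counting the entire fast band then exaggerates yield, even suggesting conjugation where none occurred. Yeast Atg8 shares the chemistry, but whether its two forms overlap on a particular gel must be tested.

Before adding detergent, sediment the liposomes at about 180,000 × g for 30 minutes, verifying recovery of each composition with a fluorescent lipid. Adjust pellet and supernatant to identical volumes and run equal portions. The percentage yield is 100 times the fast pellet band divided by all Atg8 in the two lanes.

Process reactions lacking Atg3, liposomes or ATP in parallel. A fast soluble band that needs ATP but not Atg3 suggests the intermediate. The ATP omission is insufficient alone because it abolishes both species. Nor can a constant blank be deducted, as active conjugation may deplete the intermediate.

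Unfractionated samples are acceptable once the fast soluble band proves negligible throughout the series, or the gel is shown to resolve the two forms.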